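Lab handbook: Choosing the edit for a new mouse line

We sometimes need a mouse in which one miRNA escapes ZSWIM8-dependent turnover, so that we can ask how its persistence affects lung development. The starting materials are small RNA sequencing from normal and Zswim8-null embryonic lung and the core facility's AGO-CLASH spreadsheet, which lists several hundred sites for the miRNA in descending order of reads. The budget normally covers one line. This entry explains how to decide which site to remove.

The spreadsheet is ordered by reads, which reflect expression, binding and ligation. Removing its top site could easily produce a mouse with normal miRNA turnover.

1. Keep low-count sites, because chimeras only establish binding. Extend peaks about 10 nucleotides upstream to capture 3′ pairing, and predict the duplexes.
2. Require a perfect seed match in a UTR or noncoding RNA, at most seven consecutive mismatches after the seed, and at least six consecutive pairs within the miRNA's last 13 nucleotides. Degradation usually needs extensive 3′ pairing.
3. Require positive vertebrate phyloP in both paired segments, since conservation suggests function.
4. Rank by RNAhybrid energy for the miRNA's 3′ region alone, most negative first, so that seed strength cannot dominate.
5. Screen about three candidates by CRISPR interference in cells that express them and degrade the miRNA. Two guides must raise the miRNA but not its passenger, which argues against increased production.
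6. Delete the site in cells with and without ZSWIM8 before ordering mice, because knockdowns can mislead and triggers can be redundant.

Experience elsewhere is mixed, so confirm that this ranking recovers known triggers.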